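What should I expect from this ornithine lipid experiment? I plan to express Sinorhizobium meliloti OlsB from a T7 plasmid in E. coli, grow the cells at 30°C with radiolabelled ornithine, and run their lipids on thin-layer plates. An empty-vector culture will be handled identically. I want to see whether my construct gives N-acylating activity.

Best answer: You might fear mistaking a host lipid for your product, but the empty-vector lane covers that.

Your design does count on the host to furnish the acyl donor, and any enzyme can appear dead if its donor is unavailable. That is the suspected reason why an active GH3-like enzyme can yield nothing in living E. coli. It uses free fatty acid, which is probably scarce there, so such candidates are screened in lysate with ATP, magnesium, ornithine and dispersed acids, both plain and hydroxylated.

OlsB, however, takes its chain from 3-hydroxyacyl-ACP, which growing E. coli continually makes during fatty acid synthesis. Enzymes of this kind can usually be screened in living cells. Label and extract the cultures as planned. If the construct works, expect a labelled spot of N-acyl ornithine that the control lacks.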